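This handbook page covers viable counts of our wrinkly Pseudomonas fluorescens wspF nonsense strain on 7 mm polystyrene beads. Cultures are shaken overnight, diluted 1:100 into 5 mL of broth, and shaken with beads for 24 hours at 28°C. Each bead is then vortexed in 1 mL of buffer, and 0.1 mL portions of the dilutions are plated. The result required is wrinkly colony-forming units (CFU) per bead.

The customary shortcut is to count every colony as wrinkly. However, two days is enough for a sizable smooth minority to appear, even on beads, and the shortcut can inflate the result by roughly a quarter to two-thirds. This estimate is provisional, so measure the mixture in every run.

1. Found three or more cultures from individual wrinkly colonies, because each culture may change differently.
2. Disperse each overnight, since sampling around clumps could favor smooth cells. Try sonicating for 10 seconds at 30% amplitude, then check clumping and viability.
3. Plate the inoculum. Smooth variants probably spread before the beads are added, and only this sample can show it.
4. Tally both morphotypes on inoculum and bead plates. This is the essential step, as attachment does not ensure purity. Ancestral colonies of equal age provide a smooth reference.
5. Calculate each type's CFU per bead as colonies × dilution factor × 10, since you plated a tenth of the recovery volume.
6. Record total CFU, wrinkly CFU, and smooth / (smooth + wrinkly) at both stages, so readers can see when the population shifted.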